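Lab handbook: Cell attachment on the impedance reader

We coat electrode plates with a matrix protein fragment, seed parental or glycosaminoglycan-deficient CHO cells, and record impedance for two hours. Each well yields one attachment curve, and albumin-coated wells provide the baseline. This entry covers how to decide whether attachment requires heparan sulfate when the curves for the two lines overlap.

1. Record the overlap as inconclusive for now. An electrode sums over many cells, so it cannot reveal heparan sulfate (HS) producers in the mutant culture. These can dominate an early-passage stock within weeks, although how commonly is unknown.

2. Stain both seeding suspensions with anti-HS antibody 10E4 and run flow cytometry, because the phenotype on assay day is what counts. Allow an hour in medium after trypsin for surface recovery. Include a viability dye and a secondary-only tube to expose false positives.

3. Read the positive fraction, f, from the mutant histogram. If those cells attach like the parent, you see only (1 − f) times the true difference.

4. Subclone mixed cultures at 0.5–1 cell per well, since repeating from the same stock repeats the error. Confirm single colonies, stain about twenty, and compare attachment of negative and positive siblings.

5. Freeze early and restain with each run to catch drift.

6. Accept overlapping curves as support for HS independence only when the mutant is uniformly negative, the parent is positive, and attachment exceeds the albumin baseline.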